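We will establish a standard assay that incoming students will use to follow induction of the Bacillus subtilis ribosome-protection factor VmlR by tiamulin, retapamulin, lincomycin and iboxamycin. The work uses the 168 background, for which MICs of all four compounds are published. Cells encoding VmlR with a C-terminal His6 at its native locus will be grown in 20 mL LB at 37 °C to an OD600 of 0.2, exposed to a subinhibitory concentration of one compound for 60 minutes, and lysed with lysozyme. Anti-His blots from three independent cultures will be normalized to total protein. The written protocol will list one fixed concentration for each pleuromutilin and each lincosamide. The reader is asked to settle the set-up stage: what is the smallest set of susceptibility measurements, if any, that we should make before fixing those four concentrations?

It is tempting to measure nothing and take a fixed fraction of each published MIC, since we share the 168 background. Differences in medium and inoculum might shift those values somewhat, but a generous margin would usually absorb that in a 60 minute exposure.

Those MICs, however, describe cells with native VmlR, and ours have a tag on the only copy of the very protein that sets resistance to these drugs. His6 is small and often harmless, but VmlR has a C-terminal extension that contacts the small ribosomal subunit and contributes to resistance. The native locus preserves regulation without guaranteeing function. If the tag weakens the protein, a nominally subinhibitory dose could strongly inhibit translation, including synthesis of the protein we are blotting. We might then read a faint band as poor induction, and neither total-protein normalization nor three cultures would reveal the mistake. This is only a risk, but every incoming student would inherit it.

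Could we test one compound, or one from each class? That would catch a dead protein, but a partial defect need not shift all four MICs equally. Lincomycin and iboxamycin, in particular, differ greatly in potency and in how well they withstand ribosome protection. Any shift would send us back to test the rest, whereas covering all four now costs only a few more rows of wells. We do not need a deletion strain, because choosing doses does not require knowing how much resistance VmlR supplies. Even untagged 168 would only help explain a discrepancy, since the doses must suit the strain the students actually treat.

So we should measure four MICs, one for each compound in the tagged strain, by replicated twofold broth dilution in LB at 37 °C. We then fix each dose at the same fraction of its measured MIC, say one quarter, and confirm during the first 20 mL run that growth continues through the hour. I am confident that this is enough.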